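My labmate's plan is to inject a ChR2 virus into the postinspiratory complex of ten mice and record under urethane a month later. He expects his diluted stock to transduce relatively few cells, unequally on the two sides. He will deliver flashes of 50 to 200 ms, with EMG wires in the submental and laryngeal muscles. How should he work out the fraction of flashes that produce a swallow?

He should check which muscle peaks first before counting anything. With weak, uneven expression in this preparation, light can fire both muscles in reverse order, so tallying all paired bursts can overstate swallowing.

For each event, he should take laryngeal peak time minus submental peak time, then compare burst durations across flash lengths. Swallows give a positive value and keep their duration. The lookalike gives a negative value and lasts longer as the flash does. He should divide only the swallows by the number of flashes, and report the lookalikes separately as ambiguous.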